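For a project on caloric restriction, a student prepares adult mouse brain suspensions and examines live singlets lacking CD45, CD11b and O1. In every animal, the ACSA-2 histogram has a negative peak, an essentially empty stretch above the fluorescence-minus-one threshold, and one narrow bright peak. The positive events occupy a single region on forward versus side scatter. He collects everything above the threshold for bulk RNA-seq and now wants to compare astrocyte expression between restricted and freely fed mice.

**1. Under what circumstances would this threshold give a misleading profile?**

It misleads when an ACSA-2-intermediate population lies between the threshold and the bright astrocytes, as it often does in adult brain preparations. That population scatters light differently and adds both endothelial and neuronal transcripts despite the other gates. Fragile neurons can still contribute, because their RNA need not arrive in living cells. The remedy in that case is to collect the bright population alone.

**2. Does anything here call for that remedy?**

No. The stretch where intermediate events would lie is essentially empty in every animal, and scatter shows no second population. Moving the threshold up to the foot of the bright peak would select practically the same events. Moving it into the peak would simply throw away astrocytes.

**3. How should he proceed?**

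He should sequence the samples as collected and compare the feeding groups with each mouse as a replicate. No adjustment for an intermediate fraction is needed. As in any sorted-cell experiment, his quality control should confirm that astrocyte markers are high and markers of other lineages are low.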